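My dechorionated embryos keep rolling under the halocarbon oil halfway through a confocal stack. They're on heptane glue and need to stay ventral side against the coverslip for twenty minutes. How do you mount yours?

I'd glue them dry to the imaging coverslip and support them lightly from behind. Rolling usually means the embryos were damp when they met the glue, or the glue was too thin.

Make fresh glue by soaking double-sided tape in heptane overnight, paint two thin coats on a number 1.5 coverslip, and let it dry completely. Rinse off the bleach thoroughly, blot the embryos, and line them up ventral side up on an agar block. Lower the coverslip gently onto them, lift, and cover them with a little halocarbon 700 oil within a couple of minutes. Nudge a spare embryo with a brush to check the grip, and avoid repositioning the others, which weakens the bond.

If they still roll, sandwich them against a gas-permeable membrane, with a number 1 coverslip on each side as a spacer. Slight flattening holds them and brings more of the nerve cord into view. Let the mount settle for five minutes before imaging.

If the shell stays put while the embryo moves inside, you're seeing muscle contractions, which start around late stage 16, and more glue won't help. Image slightly younger embryos, or shorten the stack with bidirectional scanning and less averaging.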